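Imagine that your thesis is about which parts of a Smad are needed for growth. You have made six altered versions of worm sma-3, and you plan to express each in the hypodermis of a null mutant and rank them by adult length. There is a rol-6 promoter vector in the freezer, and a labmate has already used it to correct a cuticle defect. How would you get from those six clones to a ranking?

Start by asking whether the normal protein would pass your assay. With that freezer vector, it might not, and then all six variants would look dead. Your labmate showed that the promoter works in hypodermis. But rol-6, like dpy-7, is a collagen promoter, and these can leave Smad mutants as short as ever. Perhaps their pulses around molting miss the time of need, though that remains a guess.

So build your wild-type control with elt-3, and use the native promoter as your yardstick. Pick fluorescent larvae, establish several lines, and measure once all the animals are laying. Divide the carriers' mean length by their siblings' mean, subtract one, and multiply by a hundred. Expect only partial rescue.

And if a hypodermal construct gives you nothing, do you abandon the tissue? First compare pharyngeal expression, from myo-2 and marg-1, with and without it. It may add a good deal in company.

Not every lab sees the same promoter behavior, so try elt-3 against rol-6 yourself. Rank your variants only after the wild-type control rescues reliably.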